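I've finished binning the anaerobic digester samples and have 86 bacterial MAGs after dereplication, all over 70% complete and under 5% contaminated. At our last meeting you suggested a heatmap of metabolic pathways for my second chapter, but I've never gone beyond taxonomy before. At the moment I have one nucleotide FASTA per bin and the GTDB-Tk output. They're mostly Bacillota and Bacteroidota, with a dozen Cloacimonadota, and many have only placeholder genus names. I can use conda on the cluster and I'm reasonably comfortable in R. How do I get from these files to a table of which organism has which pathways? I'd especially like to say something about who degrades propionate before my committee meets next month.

I'd run DRAM, which takes your nucleotide FASTAs and produces a pathway table and heatmap. Ask whether the cluster already has its databases, since setup is the slowest part. If that stalls, use Prodigal and KofamScan, then score modules with KEGGDecoder.

- Test three bins, then run DRAM.py annotate on all 86, followed by DRAM.py distill.
- Read product.tsv into R, join your GTDB taxonomy by bin name, and plot 20 to 30 relevant functions with ComplexHeatmap, showing genome completeness alongside.
- Score propionate separately from annotations.tsv. Look for the methylmalonyl-CoA pathway, including propionate activation, carboxylation, epimerase, mutase and the steps from succinyl-CoA to pyruvate.

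The catch is that this pathway also runs in reverse, and many Bacteroidota use it to make propionate. Stronger candidates for oxidation also have hydrogenases or formate dehydrogenases and machinery for reverse electron transport. Include Pelotomaculum thermopropionicum and Syntrophobacter fumaroxidans genomes as positive controls.

Start with your Cloacimonadota, which include proposed propionate oxidizers, and any Pelotomaculaceae. Check your taxonomy for Smithellaceae too, because Smithella uses a different route that this screen would miss.

Real genes in poorly studied lineages can fall below the annotation score cutoffs. If a candidate lacks a step or two, try anvi'o's anvi-run-kegg-kofams, which accepts a protein's near misses when they all point to one KEGG ortholog. Check that neighboring genes support the call.

For the committee, aim for the heatmap and a shortlist of candidate propionate oxidizers. Label missing genes as "not detected", since a 70% complete MAG will have plenty of gaps.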